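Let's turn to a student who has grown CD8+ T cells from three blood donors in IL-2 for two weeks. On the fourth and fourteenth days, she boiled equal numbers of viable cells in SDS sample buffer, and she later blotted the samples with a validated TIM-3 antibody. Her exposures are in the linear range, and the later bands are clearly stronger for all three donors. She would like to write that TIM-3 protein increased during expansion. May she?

Before you answer, ask which molecules her antibody had a chance to see. There is a real trap in these cultures. As the effectors age, they can hold most of their TIM-3 in the interior. Someone who stains intact cells for flow cytometry sees only the outside, and may announce a loss of expression while the protein is actually accumulating. That person needs a total measurement alongside the surface one.

Now, what did our student do? She boiled whole cells in SDS. The membranes dissolved, and protein from the plasma membrane and the internal compartments went into the same lane. Wherever the TIM-3 was sitting, it contributed to her band. She asked about the amount of protein, and she measured it.

So she analyzes the blot as she would any other. She subtracts local background, normalizes each band to a suitable loading control, and divides the late value by the early value within each donor. And yes, she may write that TIM-3 protein increased. That sentence requires no additional assay.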